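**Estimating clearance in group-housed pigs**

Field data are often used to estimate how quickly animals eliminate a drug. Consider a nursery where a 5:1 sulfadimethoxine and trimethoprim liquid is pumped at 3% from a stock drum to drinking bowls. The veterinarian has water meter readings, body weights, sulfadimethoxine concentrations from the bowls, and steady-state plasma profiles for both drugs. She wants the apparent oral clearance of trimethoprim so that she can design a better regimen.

Apparent oral clearance is the daily ingested dose divided by the 24-hour area under the plasma curve. Any error in dose passes straight into the answer.

Taking trimethoprim as one fifth of the measured sulfadimethoxine is unsafe. The less soluble drug can reach the bowls at only a few percent of target while its partner arrives almost in full. Neither an organic diluent nor a uniform-looking stock excludes this. Clearance could then be overstated more than tenfold, with undelivered drug mistaken for rapid elimination or poor absorption.

Establish the dose first:

1. Measure both ingredients in the drum and several bowls, before each stock renewal and roughly 1, 4, 8 and 12 hours later.
2. Multiply each drug's bowl concentration (mg/L) by water intake (L/kg) for every interval, and total the day.
3. Divide that drug's total by its own plasma area.

Without trimethoprim water assays, report its dose and clearance as not determined. Evidence on the size of the loss is narrow, and other formulations may lose less, so no standard correction can replace sampling.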